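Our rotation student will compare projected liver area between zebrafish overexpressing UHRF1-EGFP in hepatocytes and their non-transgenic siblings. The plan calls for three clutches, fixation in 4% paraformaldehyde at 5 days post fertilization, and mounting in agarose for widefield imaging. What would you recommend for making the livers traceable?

With one group's organ under strain, I first ask whether the label needs healthy cells, since tissue that stops labelling looks like tissue that has gone. The customary stain, Cy3-streptavidin, relies on endogenous biotin. By day 7, UHRF1-overexpressing livers no longer show it, probably because hepatocyte functions lapse, and tracing it then exaggerates their shrinkage.

That requires the loss to have happened before fixation. Your larvae will be fixed on day 5, when these livers still stain and give areas comparable to their EGFP outlines.

Go ahead with streptavidin for both groups. After fixation, hold them in methanol overnight at 4°C, rehydrate, and block for 90 minutes in 3% BSA. Stain at 1:500 overnight in the cold, then have your student trace each left lobe in Cy3.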